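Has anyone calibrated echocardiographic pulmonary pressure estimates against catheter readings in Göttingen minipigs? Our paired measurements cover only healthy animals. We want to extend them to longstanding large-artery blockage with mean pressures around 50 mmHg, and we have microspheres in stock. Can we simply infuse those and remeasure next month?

You would probably end up calibrating against mild, peripheral disease. Durable central blockage calls for long silk, which works unaided. Inject 15 cm size 0 strands singly in saline, about 15–30 per weekly session, going left, right, left and preserving the right cranial lobe. Halt beyond pulmonary means of 40, 45 and 50 mmHg in turn, or sooner if output drops, the artery occludes completely or systemic mean falls under 60. Some animals may die regardless. Your breed needs a pilot, since evidence is slim: seek about 50 mmHg four weeks after finishing.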